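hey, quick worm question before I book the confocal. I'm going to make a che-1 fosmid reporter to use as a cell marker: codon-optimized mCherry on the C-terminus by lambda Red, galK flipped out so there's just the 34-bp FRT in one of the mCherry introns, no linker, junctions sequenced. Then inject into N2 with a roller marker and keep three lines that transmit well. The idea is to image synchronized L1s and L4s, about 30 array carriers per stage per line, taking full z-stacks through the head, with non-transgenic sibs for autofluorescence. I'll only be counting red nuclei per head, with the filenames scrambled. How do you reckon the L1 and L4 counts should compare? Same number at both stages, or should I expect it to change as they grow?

The count depends on which cells express che-1 and whether they keep doing so. CHE-1 is a nuclear transcription factor that specifies ASEL and ASER. Both neurons are born in the embryo and never divide again, and CHE-1 maintains its own expression into adulthood. A fosmid should carry the relevant regulatory sequence, and the intronic FRT is spliced out. Even if the linkerless tag weakened the fusion's activity, N2 supplies normal CHE-1 to drive the reporter.

Extrachromosomal arrays can be lost during cell division, so some carriers will have one red nucleus or occasionally none. To create a stage difference, however, that loss would have to continue between L1 and L4, whereas array inheritance in these neurons is settled before hatching. Fading is also unlikely to alter counts much, given continued expression, a multicopy array and little silencing in neurons compared with the germline.

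The practical concern is recognizing carriers, because the usual rol-6 marker does not make L1s roll. Imaging unselected L1s would mix in non-carriers and lower the mean in proportion to transmission, while choosing them by red signal would exclude true zeros. Comparing only heads with at least one red nucleus at both stages avoids that mismatch. If zeros matter, L1s can be recovered and scored for rolling later, or an early-expressed fluorescent co-marker in another colour can be added. Known non-transgenic L1s for autofluorescence are most easily taken from plain N2.

The counts should be the same at L1 and L4: typically two red nuclei per head, one on each side, with a minority of mosaics showing fewer. Brightness and mosaic frequency may vary between lines, but growth should not add or remove labelled cells.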